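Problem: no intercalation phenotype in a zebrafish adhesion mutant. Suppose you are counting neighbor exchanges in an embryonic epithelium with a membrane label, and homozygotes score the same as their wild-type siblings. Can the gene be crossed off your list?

Not yet. In the fly pupal retina, depleting an adhesion protein from all four cone cells can spare their exchange, while depleting only some disrupts it. Whether fish epithelia behave likewise is unsettled, but your homozygotes lack the borders with wild-type cells needed to find out.

Make marked mosaics. Sort groups by whether mutant cells lose contact, gain contact or surround the group, separating one-cell from two-cell loss. When nearby wild-type groups have finished, compare each class's failure rate with that of groups mutant throughout, surroundings included. Keep the gene if a mixed class does worse.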